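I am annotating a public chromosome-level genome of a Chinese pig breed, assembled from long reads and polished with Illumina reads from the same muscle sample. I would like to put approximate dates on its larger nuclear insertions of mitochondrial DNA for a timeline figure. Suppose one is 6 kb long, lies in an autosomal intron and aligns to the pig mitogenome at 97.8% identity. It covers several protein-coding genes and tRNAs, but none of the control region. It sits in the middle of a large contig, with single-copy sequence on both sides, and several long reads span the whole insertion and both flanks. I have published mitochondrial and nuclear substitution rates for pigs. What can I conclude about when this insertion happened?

A 2.2% difference over 6 kb amounts to about 130 changes. The spanning long reads and unique flanks make a misassembly very unlikely, and the absence of the control region spares you the worst repeated substitutions.

After insertion, the nuclear copy changes slowly while the mitochondrial lineage keeps changing quickly, so you would divide by the sum of their rates. For illustration, a combined 1 to 2% per million years gives one to two million years. Counting error is only about a tenth of that. Using a European reference for a Chinese pig also matters, particularly if the insertion is young.

But where did the assembled bases come from? Muscle carries hundreds to thousands of mitochondrial genomes per nuclear genome. A 150-base mitochondrial read would differ from this insertion at only about three positions, so it could align readily. If the polishing reference included the mitogenome, most such reads should have gone there. If it did not, they could swamp the true nuclear reads, and even one percent of them landing here could rival nuclear coverage.

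The polisher could then replace the insertion's distinguishing bases with modern mitochondrial ones, making it look younger. The spanning reads establish its location without validating those polished bases. Nor does the remaining 2.2% clear it, since Asian and European mitogenomes already differ by roughly one percent, and an older insertion could have been overwritten only in its more similar stretches.

I would conclude that the insertion is real but leave it undated for now, treating the simple estimate as possibly much too young. Rebuild its consensus solely from the long reads anchored in nuclear flanks, then date that sequence against this animal's own mitogenome, with a broad interval and ignoring error-prone indels. I am confident of the insertion, whereas overwriting is a substantial risk that I have only inferred. If the rebuilt sequence matches the assembly, that worry is settled.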